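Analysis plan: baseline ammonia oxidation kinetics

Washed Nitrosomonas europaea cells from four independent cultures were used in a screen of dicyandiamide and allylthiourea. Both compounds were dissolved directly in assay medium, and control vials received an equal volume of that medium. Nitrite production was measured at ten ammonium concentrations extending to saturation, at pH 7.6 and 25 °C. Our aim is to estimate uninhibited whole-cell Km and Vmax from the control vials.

The usual choice is to fit the controls directly, and that is appropriate here. Reuse becomes doubtful when controls contain DMSO, which at 0.1% can lower both parameters by about 10% to a third despite normal growth, apparently more in Nitrosospira multiformis than in N. europaea. That effect varies among laboratories and calls for checking against solvent-free curves. Our controls received only medium, so they already are such curves. We will fit v = Vmax × S/(Km + S) per culture and report means with 95% confidence intervals, expressing Km as total ammonium.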